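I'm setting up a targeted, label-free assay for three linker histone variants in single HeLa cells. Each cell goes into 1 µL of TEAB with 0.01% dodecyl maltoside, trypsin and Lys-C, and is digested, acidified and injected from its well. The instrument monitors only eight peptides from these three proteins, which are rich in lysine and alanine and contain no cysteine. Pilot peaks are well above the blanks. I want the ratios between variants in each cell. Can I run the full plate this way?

Yes, go ahead with your present mix. The thing to consider in a digest with no reduction or alkylation is whether you need cysteine peptides. They can remain in disulfides or oxidize, which costs identifications in whole-proteome work. There, about 1 mM dithiothreitol in the mix, followed by acidification and a search for unmodified cysteine, can recover them. Labs have had mixed results with that, so test it against untreated wells if you ever broaden the assay.

Your three proteins contain no cysteine, and you measure nothing else. They have no disulfides to open or thiols to protect, so omitting both steps is appropriate.

Keep both proteases, since the pair reduces missed cleavages, and leave the detergent at its current low level. Give every well the same digestion time, prevent evaporation, then acidify and hold the plate cold. Randomize the injection order and include blanks. Calculate the ratios from peptides unique to each variant, using the same peptides in every cell, and check that the ratios do not drift along the queue.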